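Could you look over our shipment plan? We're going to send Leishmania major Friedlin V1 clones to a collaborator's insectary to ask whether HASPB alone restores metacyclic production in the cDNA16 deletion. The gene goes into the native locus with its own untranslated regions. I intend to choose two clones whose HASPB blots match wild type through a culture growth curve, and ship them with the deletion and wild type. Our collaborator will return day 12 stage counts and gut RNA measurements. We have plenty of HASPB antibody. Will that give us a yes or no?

Your blots will come from parasites developing in medium, while your counts will come from parasites developing in a gut, and HASPB add-backs behave differently in the two places. This kind of line regulates the protein normally in culture and makes transcript in flies, though less than wild type. Yet it shows no HASPB staining at day 12 and does not restore efficient metacyclic production. Your plan could therefore return an apparent "no" without showing that the protein was ever present.

The main change is to stain parasites taken from the flies. Culture in 5% sucrose or with midgut homogenate does not reproduce the loss, so neither will serve as a screen before shipping.

1. Add an intact-locus add-back to the shipment. A locus reassembled from separate constructs can fail to rescue, so use the unbroken one.
2. For each line, feed flies 10^6 early log-phase promastigotes per ml of heat-inactivated rabbit blood, and hold them at 26°C.
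3. On day 12, smear the midguts and fix in 100% methanol.
4. Permeabilize with 0.2% Triton X-100 in PBS, block, and apply your HASPB antibody and a fluorescent secondary, handling all lines together.
5. Record each cell's stage and signal. A metacyclic has a body under 14 μm and a flagellum at least twice the body length.

Read the controls first. Wild type and the intact locus should develop and stain, and the deletion should be blank. Otherwise, fix the assay.

If a clone has normal HASPB but only the intact locus rescues, HASPB is insufficient alone. If metacyclics are common but unstained, try a different construct first. If signal is absent and metacyclics are scarce, the construct may be failing in the fly or the cells may be stopping before the stage that shows HASPB. In that event, report that the clones did not rescue and that sufficiency is unresolved.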